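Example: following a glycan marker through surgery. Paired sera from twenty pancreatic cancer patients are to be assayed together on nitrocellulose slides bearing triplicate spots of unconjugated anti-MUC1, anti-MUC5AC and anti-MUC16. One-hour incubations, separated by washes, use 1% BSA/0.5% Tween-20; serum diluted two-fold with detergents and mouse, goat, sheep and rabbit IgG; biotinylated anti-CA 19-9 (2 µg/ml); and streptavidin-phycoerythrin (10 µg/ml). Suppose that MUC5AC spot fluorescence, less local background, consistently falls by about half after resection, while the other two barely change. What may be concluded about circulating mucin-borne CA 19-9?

Each spot reports CA 19-9 on whatever its antibody has captured, so my first question is whether anything else could light it up. The biotinylated antibody or the streptavidin could stick directly to the printed IgG, and subtracting local background would not remove a signal confined to the spot. But the capture antibodies are unconjugated, the slides are blocked and washed, and both members of each pair meet the same reagents. Such sticking should add a roughly constant offset, which would shrink a proportional fall. To create this result, it would have to halve after surgery on just one antibody, which I find implausible. A buffer-only array would show the size of the offset, which matters mainly if the two unchanged signals are close to it.

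I also wonder about patient antibodies bridging the capture and detection antibodies. The added animal IgG should absorb most of that activity, and any remainder is unlikely to fall consistently across twenty patients on the MUC5AC spots alone.

I would therefore conclude that circulating CA 19-9 carried on MUC5AC falls after resection, by roughly half if the response is linear, with no comparable change detected on MUC1 or MUC16. That fits a contribution from the resected tissue, although relief of duct obstruction could also contribute. The assay does not say whether there is less MUC5AC or less CA 19-9 on each molecule, which would need a parallel MUC5AC protein measurement. Nor does it imply that total CA 19-9 has halved.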